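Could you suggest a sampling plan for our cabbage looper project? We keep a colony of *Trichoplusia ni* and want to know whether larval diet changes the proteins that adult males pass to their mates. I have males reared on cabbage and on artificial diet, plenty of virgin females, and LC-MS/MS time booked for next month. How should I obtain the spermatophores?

Most people would dissect mated females, but that mixes her proteins with his. In *Spodoptera exigua*, a male parted from his mate five minutes into copulation finishes the spermatophore externally. Test whether your loopers do likewise: ease a few pairs apart at five minutes, keep the males alive, and compare whatever they produce with natural spermatophores. If the structures are complete, collect both diet groups this way. Otherwise, dissect immediately after mating. Include virgin tracts of both sexes, and freeze everything equally quickly, since cleavage occurs even in external *S. exigua* spermatophores, implicating male proteases.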